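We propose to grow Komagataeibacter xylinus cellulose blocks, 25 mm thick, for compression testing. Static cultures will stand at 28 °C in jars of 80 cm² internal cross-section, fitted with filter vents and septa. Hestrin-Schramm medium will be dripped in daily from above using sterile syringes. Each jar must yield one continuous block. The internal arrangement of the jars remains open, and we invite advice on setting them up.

Weeks of daily feeding bring contamination to mind, but sterile additions through a septum address that reasonably well.

My concern is that the product forms at a liquid surface, and you will keep raising that surface while nothing holds the product in place. When growth depends on a boundary, material that slips away from it gets left behind, and growth starts afresh at the boundary itself. Here the cells make cellulose where medium meets air. As the floating pellicle gets heavier, even a 1 mm feed can put it under, and another forms above it. You would harvest a pile of unbonded sheets with no block to compress.

Please specify that the first pellicle will be anchored in woven stainless steel mesh with an aperture near 1 mm. The size matters because cellulose has to grow into the openings. At about 0.2 mm it merely lies on top, while at 2 mm it embeds so firmly that more is lost at harvest.

Hang the mesh rigidly and level from the rim, and add inoculated medium until the meniscus sits at the mesh. Once a pellicle has formed within it, feed 8 mL daily, which is 1 mm in your jars. Allow about a month of feeding, with enough headspace for the block, and leave the mesh in place until you peel the block off.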